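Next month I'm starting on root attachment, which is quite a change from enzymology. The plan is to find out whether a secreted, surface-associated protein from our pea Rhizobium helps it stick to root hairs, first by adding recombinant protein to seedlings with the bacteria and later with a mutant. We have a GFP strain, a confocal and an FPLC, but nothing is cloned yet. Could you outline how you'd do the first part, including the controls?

I'd pretreat roots with the protein, add GFP bacteria and count attachment per root hair. Start cloning now: express it without any signal peptide, with a cleavable His tag, in BL21(DE3) at 18 °C. Purify about 5 mg by nickel affinity and size exclusion.

Surface-sterilise peas and germinate for three to five days. Incubate roots for an hour with 0, 1, 10 or 50 µg/mL protein in buffered Fåhraeus medium, then add washed bacteria at roughly 10 million per mL for 90 minutes. Keep calcium, pH and culture age constant, since all affect attachment. Pilot pH 6.5 and 7.5 without protein first, because pea rhizobia attach differently in acidic and alkaline conditions.

Rinse gently five times, mount with spacers to protect the hairs, and take z-stacks of the young hair zone. Score about 30 hairs on each of six seedlings per treatment, blind, on three days, averaging within seedlings.

Use matched buffer and an unrelated protein purified identically as your main controls. Add roots with protein alone to check autofluorescence and hair damage, and bacteria with protein alone to check viability and clumping.

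Attachment could fall through competition or rise through bridging. To see which partner the protein binds, pretreat roots or bacteria separately and wash before mixing. If it binds both, bridging could hide competition, so try a fragment verified to bind roots but not bacteria alongside the full-length protein, though the two activities may not be separable. Make the mutant even if nothing changes, since native protein may already be sufficient.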